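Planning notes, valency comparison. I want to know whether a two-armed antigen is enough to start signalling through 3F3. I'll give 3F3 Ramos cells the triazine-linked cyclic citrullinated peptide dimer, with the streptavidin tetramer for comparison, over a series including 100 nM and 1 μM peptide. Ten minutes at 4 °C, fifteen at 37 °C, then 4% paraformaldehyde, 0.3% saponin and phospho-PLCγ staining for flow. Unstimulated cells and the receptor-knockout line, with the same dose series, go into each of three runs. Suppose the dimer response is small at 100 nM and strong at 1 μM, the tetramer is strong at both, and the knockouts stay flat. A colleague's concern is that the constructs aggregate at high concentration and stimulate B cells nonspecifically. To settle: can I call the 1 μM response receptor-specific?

PLCγ is phosphorylated downstream of B cell receptor engagement, through Src-family kinases, Syk and Btk. The cold step lets antigen bind, warming allows signalling, and fixation preserves the result for staining. A dimer has less avidity and clusters fewer receptors than a tetramer, so needing more of it is expected.

Could aggregates at 1 μM be stimulating the cells nonspecifically? They would have to act independently of antigen recognition, for example by perturbing membranes or engaging other surface proteins. The knockout line receives the same constructs at the same doses in every run, so that sort of stimulation should appear there too. It stays flat even at 1 μM, where the 3F3 cells respond strongly, which answers the concern.

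Yes, the 1 μM response can be called receptor-specific. Report that the dimer induces 3F3-dependent PLCγ phosphorylation, weakly at 100 nM and strongly at 1 μM, and that the tetramer is more potent. Plot the knockout dose series alongside, with each line normalised to its unstimulated cells.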